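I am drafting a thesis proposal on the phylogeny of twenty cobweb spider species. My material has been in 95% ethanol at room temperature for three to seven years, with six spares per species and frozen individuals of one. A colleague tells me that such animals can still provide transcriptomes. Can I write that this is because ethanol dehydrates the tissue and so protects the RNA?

You can offer dehydration as a candidate, but not as the established cause. The RNA might instead survive only in places, with selection of good extracts, amplification and homology searches covering the gaps.

The outcome you can state outright. Cobweb spiders kept for years under your conditions can yield sequenceable RNA, and extracts that pass screening supply a few thousand shared single-copy orthologs, enough for a well-supported tree. Recovery of conserved arachnid (BUSCO) genes is around 90%, a figure that may take in partial sequences.

Propose a pilot using a few spares of different storage ages and a frozen animal of the same species. Set vouchers aside, since each spider is consumed, and budget for some failures. Blot each dry, grind it over liquid nitrogen, and extract with 900 µl of TRIzol and 8 µl of glycogen. Select extracts by their whole capillary electrophoresis trace, then amplify and sequence cDNA. Compare complete BUSCOs and ortholog counts at matched depth.

Write "possibly through dehydration", and make the full project conditional on the pilot approaching the frozen control.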